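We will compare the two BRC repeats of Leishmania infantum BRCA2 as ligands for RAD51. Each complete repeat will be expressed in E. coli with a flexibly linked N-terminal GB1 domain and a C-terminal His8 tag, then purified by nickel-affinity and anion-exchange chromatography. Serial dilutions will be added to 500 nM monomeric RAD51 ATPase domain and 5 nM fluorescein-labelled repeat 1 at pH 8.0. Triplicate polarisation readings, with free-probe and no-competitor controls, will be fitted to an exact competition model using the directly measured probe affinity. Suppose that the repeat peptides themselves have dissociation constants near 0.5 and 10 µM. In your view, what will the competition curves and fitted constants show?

Let's start with what is in the well. If the probe binds at about 0.5 µM, then 500 nM RAD51 leaves it about half bound, which gives us a useful polarisation window. At 5 nM, the probe consumes almost none of the protein.

Could the RAD51 concentration hide the stronger repeat's affinity? To halve the signal, we need the probe to be a quarter bound, so free RAD51 must fall to about 0.17 µM and the competitor must hold the other 0.33 µM. That takes a free competitor concentration of twice its dissociation constant. Adding the bound portion, we get midpoints of roughly 1.3 and 20 µM. Depletion thus compresses a twentyfold difference to about fifteenfold, which the exact model corrects. We would lose resolution only with constants down in the tens of nanomolar.

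Next we should ask whether GB1 changes the binding. It is a soluble domain of about 6 kDa on a flexible linker, while a BRC repeat lies across the RAD51 surface with its ends free to lead into solvent. Both repeats are complete, so no contact is replaced by the tag. We might see a shift of up to roughly twofold, probably in the same direction for both. Erasing a twentyfold difference would take about 1.8 kcal/mol acting selectively on one repeat, and nothing here suggests such an interaction.

So we should see two curves falling from the no-competitor value towards the free-probe value, with midpoints near 1.3 and 20 µM and fitted constants near 0.5 and 10 µM. The stronger repeat will essentially reach baseline by a few tens of micromolar. The weaker will give only about 83% displacement at 100 µM, so we should titrate at least that far and let the free-probe control anchor the lower plateau. The roughly twentyfold difference will reflect the repeats themselves.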